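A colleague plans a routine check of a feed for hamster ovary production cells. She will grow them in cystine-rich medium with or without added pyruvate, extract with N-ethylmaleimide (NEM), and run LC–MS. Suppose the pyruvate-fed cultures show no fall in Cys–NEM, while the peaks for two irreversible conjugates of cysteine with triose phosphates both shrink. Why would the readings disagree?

This pattern is known in bile duct cancer cells with high cystine uptake, where pyruvate binds cysteine in an adduct that NEM extraction depletes. Free cysteine probably falls while NEM also captures released cysteine, but pyruvate may instead drain triose phosphates. In hamster cells, both are possibilities to check. She should keep NEM and read Cys–NEM as chemically available cysteine. Since pyruvate must differ, she should measure the adduct and triose phosphates in parallel, plain 80% methanol extracts. She should use the conjugates only as support, provided triose phosphates and export into the medium hold steady.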